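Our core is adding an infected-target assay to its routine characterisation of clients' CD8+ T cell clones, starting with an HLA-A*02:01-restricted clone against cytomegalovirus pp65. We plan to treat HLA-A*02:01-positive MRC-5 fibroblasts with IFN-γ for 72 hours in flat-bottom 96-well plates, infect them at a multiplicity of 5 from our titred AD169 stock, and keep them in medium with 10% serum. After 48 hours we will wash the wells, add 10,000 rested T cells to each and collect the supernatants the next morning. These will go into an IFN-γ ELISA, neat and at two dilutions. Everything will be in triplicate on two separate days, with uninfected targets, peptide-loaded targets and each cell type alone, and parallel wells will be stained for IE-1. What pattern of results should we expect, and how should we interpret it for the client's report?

The result depends largely on whether enough HLA-A2 carries pp65 peptide to the surface despite the virus. AD169 expresses US2, US3, US6 and US11, which by 48 hours could leave untreated fibroblasts poorly visible to a good clone. Your pretreatment, however, gives the cells three days to build up class I and processing machinery before those inhibitors appear. Antigen should be plentiful, since virions and dense bodies deliver pp65 on entry. I therefore expect recognition to survive, though I am less sure of its size.

IFN-γ could also restrain the infection, but a multiplicity of 5 leaves some margin, incoming pp65 needs no viral gene expression, and the IE-1 stain will reveal a serious shortfall. Carryover into the ELISA is unlikely after the medium changes and wash, and would show in the target-only wells. Ten thousand T cells should neither exhaust the medium overnight nor struggle to find targets on a monolayer. They may saturate the ELISA, which your dilutions should cover.

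Expect little or no signal from either cell type alone or from T cells with uninfected targets, a strong response to peptide, and a clear but probably smaller response to infection. That gap is unsurprising because peptide loading usually supplies far more epitope than natural processing, so it does not imply a defective clone. A peptide-only response with good IE-1 staining would mean that presentation fell below this clone's threshold, without distinguishing low avidity from viral evasion. Failure with peptide too would point to the T cells or the assay.

Run it as planned. Report background-subtracted IFN-γ from dilutions within the standard curve for each day, alongside the peptide response and the percentage of IE-1-positive cells. If the expected pattern holds, tell the client that the clone recognises IFN-γ-pretreated, AD169-infected fibroblasts at 48 hours, as measured by cytokine release.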